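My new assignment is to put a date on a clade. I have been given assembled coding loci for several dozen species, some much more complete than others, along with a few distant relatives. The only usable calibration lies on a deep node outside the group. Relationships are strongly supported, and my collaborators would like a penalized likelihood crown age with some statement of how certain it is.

What would that statement have to cover? Resampling sites gives me the noise within one matrix. Resampling genes sounds broader, but those genes were still assembled, aligned and filtered in one way.

What I am really estimating is a fraction, crown depth over calibrated node depth, which then multiplies the calibration age. Anything that stretches outgroup branches more than ingroup branches changes it, however firm the relationships. That could outweigh the bootstrap error many times over. The evidence on how often is limited, so I need to look.

The core job is therefore six datings. I need two alignments, one respecting codons, each at three per-sample gene thresholds, say 15%, 50% and 80%. The calibration and node-defining taxa stay fixed, while branch lengths, smoothing cross-validation and bootstraps are redone every time.

I should trace disagreements by altering single steps on a common taxon set, then test other calibration ages and clocks on my preferred, oldest and youngest versions. Data quality decides my preference. My collaborators get every interval, with the overall spread labelled a sensitivity range.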